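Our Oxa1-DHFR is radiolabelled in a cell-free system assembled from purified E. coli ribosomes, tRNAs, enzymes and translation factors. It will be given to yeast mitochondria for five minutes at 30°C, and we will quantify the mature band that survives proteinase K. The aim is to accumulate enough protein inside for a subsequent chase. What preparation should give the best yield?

Most people would precipitate with ammonium sulfate and dissolve in 8 M urea, and here that is reasonable. Yield depends on delivery multiplied by the chance of unfolding in time. Urea helps unfolding, but can impair delivery of strong presequences made in reticulocyte lysate, probably by removing cytosolic targeting factors. Your reconstituted system contains none, so that penalty drops out. Denature as usual, dilute about fiftyfold directly into warm, energised mitochondria, and mix immediately. Since translation systems differ, confirm the gain once against an untreated portion, comparing potential-dependent protected signal.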